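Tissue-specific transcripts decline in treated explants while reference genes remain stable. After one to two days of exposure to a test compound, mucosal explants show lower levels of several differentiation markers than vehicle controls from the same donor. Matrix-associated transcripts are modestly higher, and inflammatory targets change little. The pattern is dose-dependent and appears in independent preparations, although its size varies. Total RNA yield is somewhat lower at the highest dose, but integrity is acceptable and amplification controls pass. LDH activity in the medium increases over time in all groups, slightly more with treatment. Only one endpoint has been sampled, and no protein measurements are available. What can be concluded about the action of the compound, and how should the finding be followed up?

The compound reproducibly lowers the relative abundance of differentiation transcripts, but this does not establish that it regulates differentiation. The leading explanation is selective epithelial loss, which would enrich stromal transcripts and fits the lower RNA yield and higher LDH. Reference genes can remain stable because surviving cells also express them. Reduced differentiation in living cells, or a matrix remodelling response, remains possible.

I would follow up in this order:

1. Examine matched sections with H&E and stain for E-cadherin, cleaved caspase-3 and an affected marker. Fewer epithelial cells indicate loss, while less marker per intact cell supports altered differentiation.
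2. Test existing cDNA for EPCAM, KRT8 and VIM. If the decline disappears after normalisation to epithelial genes, changed composition is likely.
3. Sample at 0, 6, 24 and 48 hours across doses, ideally in at least three donors, analysed as pairs. Express LDH relative to total lysis, and use fresh tissue to reveal deterioration caused by culture itself.
4. At each harvest, check whether your tissue sheds epithelium, as cultured mouse ileum can lose villi, and their transcripts, into the medium. Spin medium and rinses (try 500 × g, five minutes, 4 °C), inspect the pellet, and extract it separately to compare yield and markers between groups.
5. If markers fall before injury appears, test epithelial organoids, including protein measurements and washout, to assess whether the effect is direct and reversible.

If marker loss only accompanies damage, report it as probable epithelial toxicity.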